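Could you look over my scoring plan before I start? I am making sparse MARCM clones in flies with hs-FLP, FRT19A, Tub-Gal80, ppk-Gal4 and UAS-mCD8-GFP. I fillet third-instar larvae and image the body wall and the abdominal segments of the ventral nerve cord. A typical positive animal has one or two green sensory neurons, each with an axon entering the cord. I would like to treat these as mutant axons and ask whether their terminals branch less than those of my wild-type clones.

Most people would take each green axon as clonal, trace its terminal and compare genotypes, and that is the right plan here.

The time to hesitate is when scoring larval eye-brain preparations made with GMR-Gal4. In those, the larval optic nerve, called Bolwig's nerve, can light up despite Tub-Gal80, so a bundle enters the brain lobe even without a clone. You are using ppk-Gal4 and imaging the abdominal cord. That nerve ends up in the brain lobe and never enters your field, so you have no bundle to subtract. Dropping one axon per animal would simply throw away real clones.

Have a colleague hide the genotypes. Record each neuron's identity and segment from its cell body and dendrites, since terminal shape varies among neuron types. Take a stack through the whole terminal, trace it, and measure its total length and number of branch points. Skip terminals that overlap too much to separate. Finally, compare mutant and control neurons of matching identity, accounting in your statistics for neurons that came from the same larva.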